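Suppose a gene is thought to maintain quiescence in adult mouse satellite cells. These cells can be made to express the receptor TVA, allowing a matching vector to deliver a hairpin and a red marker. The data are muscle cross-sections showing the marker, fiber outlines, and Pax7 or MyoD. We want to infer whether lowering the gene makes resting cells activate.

Observed activation has three sources: normal turnover, tissue damage and knockdown. A scrambled hairpin accounts for turnover. Damage can swamp the knockdown effect, so we cannot injure muscle to satisfy the preference of RCAS for dividing cells.

The number of scorable cells equals the satellite cells examined multiplied by the fraction labeled. A modest fraction therefore suffices, and repeated intravenous exposure can supply it. Hence we inject concentrated RCAS by tail vein on three consecutive days, beginning three days after inducing TVA, and fix three weeks after finishing.

A marked cell that rests retains Pax7, one that activates gains MyoD, and one that fuses colors a fiber. This gives two measures per mouse:

MyoD fraction = red MyoD+ single cells / red single cells.

Activation index = red fibers / red single cells.

The index reflects fusion provided fibers are unlabeled at 72 hours. Control cells should be under 5% MyoD+ and over 95% Pax7+, and increases in both measures indicate lost quiescence among marked cells.

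Adequate labeling is the uncertain premise, because evidence is limited and laboratories disagree. Measure it beforehand, with TVA-negative controls for background and EdU during dosing for division bias.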